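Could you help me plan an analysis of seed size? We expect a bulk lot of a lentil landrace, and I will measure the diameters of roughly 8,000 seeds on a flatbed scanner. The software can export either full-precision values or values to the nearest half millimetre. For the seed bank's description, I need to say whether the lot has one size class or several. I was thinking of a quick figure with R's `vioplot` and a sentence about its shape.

The natural first move is to draw that figure and take one bulge to mean one size class. But default `vioplot` also gives one bulge for two equal Gaussian classes whose means are about 2.5 within-class standard deviations (SD) apart. Scanning more seeds will not cure that, so base your sentence on the following plan, above all steps 2 and 3.

1. Export the full-precision diameters as `x`. Rounding creates piles of tied values that can pass for modes.

2. Run Hartigan's dip test with `diptest::dip.test(x)`. A small p-value, say below 0.05, counts against a single peak.

3. Draw a mirrored density plot with `DataVisualizations::MDplot(x)`. Like the test, it reveals large, equal Gaussian classes from about 2.5 SD apart. That threshold is not established for uneven or skewed classes, but run both whatever your lot looks like. Do not substitute a default histogram, bean plot or ridgeline plot, since these can show peaks in uniform data.

4. Compare the outline with `quantile(x)` and `range(x)`. Count only clear peaks, as even `MDplot` may overstate small ones.

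5. If the test and plot conflict, simulate samples with `n` equal to your seed count. Use `runif(n)` for flat data, `rnorm(n)` for one class, and `rnorm(n) + d * rbinom(n, 1, 0.5)` for two, with `d` set to 2, 2.5 and 3. Put about 100 samples per setting through both functions. This shows what gap you could detect and which method misses or invents peaks for those shapes, so you know which to favour.

6. Write the description. If neither method finds several peaks, enter "no evidence of multimodality", because equal Gaussian classes under 2 SD apart would have only one peak anyway. If both find them, enter "seed diameter is multimodal by Hartigan's dip test and `MDplot`", and attach the p-value and the new figure.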